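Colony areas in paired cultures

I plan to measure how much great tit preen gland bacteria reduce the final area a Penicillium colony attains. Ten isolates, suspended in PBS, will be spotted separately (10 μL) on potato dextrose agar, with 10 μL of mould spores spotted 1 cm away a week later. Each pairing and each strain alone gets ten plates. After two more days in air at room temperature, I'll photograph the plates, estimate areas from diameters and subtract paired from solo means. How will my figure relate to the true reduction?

Your photographs will record how far the visible mould edge has travelled by the time you take them. The bacteria will have had nine days, but the Penicillium only two. A 10 μL drop already covers roughly 4 to 6 mm, and the spores will spend much of the first day germinating. I'd expect solo colonies roughly 6 to 12 mm across, mostly reflecting the original spot plus a narrow fringe. Left alone, they would keep expanding for weeks and reach several centimetres.

That matters because subtraction can never give a reduction larger than the solo area. As a rough illustration, a 10 mm control covers 0.8 cm², so even complete inhibition scores only 0.8 cm². If the control eventually reaches 50 mm and the paired colony stops at 30 mm, the true reduction is about 12.6 cm². The week's head start lets bacterial products diffuse across the gap, so strong inhibitors may show early, but it doesn't lift that ceiling. Effects arising as the mould approaches the bacteria may not have begun.

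Now suppose an isolate has no effect on final area. It could still delay germination by changing the local pH or nutrients, giving you a smaller colony on day two that later catches up. Converting to percentages therefore won't recover the final effect either.

Your figure will measure early establishment and, for isolates with lasting effects, will most likely greatly underestimate the reduction in final area. Keep the two-day photograph, but continue every few days until both solo and paired colonies level off, allowing several weeks and protecting the plates from drying. Trace the outlines, since inhibited colonies become lopsided. If the controls reach the dish wall, use larger plates or report growth rate and area at a stated time.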